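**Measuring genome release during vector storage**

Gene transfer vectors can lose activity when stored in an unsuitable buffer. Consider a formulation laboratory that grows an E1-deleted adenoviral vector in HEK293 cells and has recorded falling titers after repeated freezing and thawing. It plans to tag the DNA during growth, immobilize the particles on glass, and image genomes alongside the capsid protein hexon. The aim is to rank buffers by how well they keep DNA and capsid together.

A capsid without DNA signal may have lost its genome or may never have been labeled. The ranking therefore depends on the nucleoside supplied during growth. The familiar ethynyl-deoxycytidine (EdC) is unsuitable in HEK293 and HER911 cells, where viral DNA replicates without acquiring useful label. Even intact particles would probably appear empty.

The appropriate precursor is 5-vinyl-2′-deoxyuridine (VdU), present at up to 50 µM from the fourth hour of infection to harvest. A pilot in the producer line should first establish incorporation and acceptable yield. Purified particles are attached to polylysine, fixed, quenched, and immunostained for hexon in far-red. They then receive fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C. Unlike conventional tetrazine dyes, this reagent intercalates, which accelerates the reaction enough to reveal VdU.

The positive fraction equals DNA-positive hexon spots divided by all hexon spots, with unlabeled particles defining background. Each buffer is judged against the batch's fraction before storage. Because the probe stains particles without heat opening, staining alone is no evidence of capsid damage.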